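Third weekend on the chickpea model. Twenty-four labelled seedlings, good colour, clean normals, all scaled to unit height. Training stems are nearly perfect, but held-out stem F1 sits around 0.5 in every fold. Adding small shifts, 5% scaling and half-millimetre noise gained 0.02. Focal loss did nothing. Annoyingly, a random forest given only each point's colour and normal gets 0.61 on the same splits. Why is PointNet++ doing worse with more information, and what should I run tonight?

PointNet++ is most likely memorising where the stems sit in your training plants. With only 24 seedlings, coordinates offer an easy fit that transfers poorly, whereas the forest has to use colour and orientation, which carry over between plants. Your augmentations were probably too mild to spoil that shortcut, and focal loss has little to correct when training stems are already nearly perfect.

Tonight, run a sweep of much stronger coordinate noise on one fold. Try Gaussian standard deviations of 0.02, 0.04, 0.08 and 0.12 of plant height, redrawn per point for each batch, keeping the original colours, normals and labels. Disable any jitter clipping limit, often 0.05, and don't recompute normals. The larger settings will make organs unrecognisable but may well score best, probably because they push the network towards colour and normals. Add a separate run with full rotation about the vertical, 20 degree tilts and shifts of 0.2, applied after centring, with normals rotated too. Of those three, expect the most from rotation. If there's room, try removing absolute XYZ from the features, including the final skip connection, while retaining it for grouping and local offsets.

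Before launching, spend ten minutes on the other plausible cause, which is that colour and normals aren't arriving properly. Print a batch at the model input and check the channel count, that RGB is around 0 to 1, and that normalisation only touches XYZ. Then shuffle colours and normals among points and predict with your existing model. Little change, despite correct inputs, shows that it relies on coordinates.

Tomorrow, compare stem F1 on unperturbed held-out plants. A lower training score with a higher held-out score is what you want. If it's still rising at 0.12, go higher and pick a value on the plateau. Confirm the winner on the remaining folds, since a few seedlings make a noisy test.

If nothing clearly beats 0.61, give the forest local linearity, planarity and verticality at three neighbourhood sizes, then smooth its predictions by neighbour voting. That is a perfectly respectable final method for 24 plants.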